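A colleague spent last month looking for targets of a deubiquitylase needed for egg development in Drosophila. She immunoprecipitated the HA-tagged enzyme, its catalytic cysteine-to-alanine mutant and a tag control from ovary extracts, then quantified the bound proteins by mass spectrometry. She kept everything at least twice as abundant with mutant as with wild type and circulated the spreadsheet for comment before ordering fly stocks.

Selecting for mutant enrichment is customary, but it throws away any substrate the mutation stops from binding. Free ubiquitin may clog the alanine mutant, leaving wild type as the only bait that catches the target. Before ordering flies, she should test wild type against tag, do likewise for the mutant, and pool both hit lists, using twofold enrichment at a 5% false discovery rate. Reproducible wild-type-only binders belong among her candidates. Clogging is sparsely documented, but strong mutant-only bands at 8–17 kDa on a ubiquitin blot would justify pursuing them first.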